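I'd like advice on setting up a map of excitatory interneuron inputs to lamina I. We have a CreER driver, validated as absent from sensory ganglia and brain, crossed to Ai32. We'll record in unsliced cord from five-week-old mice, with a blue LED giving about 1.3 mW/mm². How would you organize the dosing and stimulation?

Stray activation of afferent or descending fibres is the usual concern, but your driver's expression pattern disposes of it. What remains is that your stimulus works through a protein whose production you start yourself. Its strength will depend on its head start, and cells tested too soon may respond without firing. Their lamina I partners would then go down as unconnected.

Under light like yours, one inducible line yields roughly 10 pA after a week, which is subthreshold with brief pulses, and over ten times that after three. Slow accumulation of opsin is the probable reason.

Give tamoxifen at P14, so that five-week-old tissue has had three weeks, and keep that interval constant. Check photocurrent in labelled cells with a 500 ms step at −70 mV. Next, test spiking from rest at 0.1, 2 and 10 Hz, because even lifelong expression doesn't ensure that a population follows trains. Once firing is verified, map with ten 5 ms pulses at 0.1 Hz, look for short, fixed latencies, and seek confirmation of direct inputs with tetrodotoxin plus 4-aminopyridine.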